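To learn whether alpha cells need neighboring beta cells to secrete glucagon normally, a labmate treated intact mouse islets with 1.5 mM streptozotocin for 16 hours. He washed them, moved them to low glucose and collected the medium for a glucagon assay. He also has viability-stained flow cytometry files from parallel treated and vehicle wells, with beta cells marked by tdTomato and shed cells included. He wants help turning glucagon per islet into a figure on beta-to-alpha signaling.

A quick figure could present dead alpha cells as altered signaling. Although streptozotocin enters through GLUT2, this exposure can wipe out nearly all islet cells, and the selective range, around 1 mM, is narrow. Those doses are provisional, so he should consult his own files first. He should express living tdTomato-negative cells as a fraction of all cells, counting the dead, divide treated by vehicle, and repeat for tdTomato-positive cells. Glucagon is worth interpreting only if the first ratio is near one and the second is reduced. If both have dropped, he must titrate downward and repeat the secretion experiment.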